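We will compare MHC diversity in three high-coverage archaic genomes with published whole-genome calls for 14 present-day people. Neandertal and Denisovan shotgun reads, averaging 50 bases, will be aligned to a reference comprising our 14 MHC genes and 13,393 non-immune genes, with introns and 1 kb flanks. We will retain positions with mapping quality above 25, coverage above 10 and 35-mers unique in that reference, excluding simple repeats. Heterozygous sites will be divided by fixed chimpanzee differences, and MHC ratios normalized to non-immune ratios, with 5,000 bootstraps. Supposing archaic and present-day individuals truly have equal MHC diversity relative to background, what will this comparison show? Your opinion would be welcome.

The comparison cannot be relied on to show equality. It could well report higher MHC diversity in the archaic individuals when no true difference exists, although the size and even the direction of the error need testing.

The main problem is the reduced reference. Shotgun reads come from the whole genome, including MHC pseudogenes and paralogs outside your 14 genes. With their true locations missing, many 50-base reads will align to the closest included gene, where differences between loci will look like heterozygous sites. The published present-day calls came from whole-genome alignment, which gave such reads a proper home, so the groups do not share this error.

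The filters will not remove it. Mapping quality and 35-mer uniqueness only consider alternatives present in the reference, so a misplaced read can pass both. Extra reads also help a position pass the minimum coverage threshold.

Normalization would rescue the comparison only if MHC and background genes were inflated by the same proportion, and there is no reason to expect that. The MHC is unusually rich in close paralogs, which pushes the archaic ratio up. Against that, false sites in background genes count heavily because true archaic heterozygosity is low, and short reads from divergent MHC alleles may fail to align. Dividing by chimpanzee differences corrects for none of this, and bootstrapping only puts an interval around the biased estimate.

I recommend aligning the archaic reads to the complete human genome, calculating uniqueness genome-wide, excluding positions with excessive depth, and applying the same mask and caller to both groups. Then cut present-day reads to the archaic length distribution and run them through that pipeline. Any shift from their published ratios will estimate the remaining technical bias, which an archaic difference must exceed before it is interpreted biologically.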